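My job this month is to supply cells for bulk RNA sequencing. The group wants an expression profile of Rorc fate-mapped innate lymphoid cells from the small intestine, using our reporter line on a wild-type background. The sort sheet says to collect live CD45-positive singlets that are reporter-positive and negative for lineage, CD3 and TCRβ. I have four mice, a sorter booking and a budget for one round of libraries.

Whatever lands in the tube gets averaged into one profile, so purity has to come first. These mice have abundant reporter-labelled αβ T cells, and any that have pulled CD3 and TCRβ off their surface will satisfy the sort sheet. In other organs they can be very roughly 40 to 80 percent of this gate. I could end up calling T cell genes an ILC signature.

CD5 should stay bright on those cells, so I will add it, outside the dump channel, and collect the CD5-negative part of the gate for libraries. An FMO (fluorescence-minus-one) tube and each preparation's T cells will show me where to cut. I will save the plots and note the positive fraction per mouse.

I don't have validation for small intestine, so I will collect the CD5-positive cells too. Before paying for sequencing, I will compare Trac and Trdc in both fractions by qPCR with αβ, γδ and non-T-cell controls. High Trac in the rejected cells would support the exclusion, without proving rearrangement. I will label the retained cells fate-mapped ILCs, since some may no longer express RORγt.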